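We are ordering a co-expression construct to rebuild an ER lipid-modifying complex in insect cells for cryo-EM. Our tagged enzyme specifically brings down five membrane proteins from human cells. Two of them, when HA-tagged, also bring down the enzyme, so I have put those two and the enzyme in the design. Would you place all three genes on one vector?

Ordering now could leave three real subunits out of your structure, because membrane subunits may co-precipitate in just one direction. First run mildly solubilized human membranes on native gels and blot for the enzyme and all five candidates. Include untagged cells, as anti-HA can produce a convincing large band unaided. Clone every protein that repeatedly co-migrates and specifically precipitates either way. Where a band is missing, reduce the detergent before dropping, demoting or retagging that protein, since extraction may have stripped it. Findings vary between labs, so validate this with a known subunit.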